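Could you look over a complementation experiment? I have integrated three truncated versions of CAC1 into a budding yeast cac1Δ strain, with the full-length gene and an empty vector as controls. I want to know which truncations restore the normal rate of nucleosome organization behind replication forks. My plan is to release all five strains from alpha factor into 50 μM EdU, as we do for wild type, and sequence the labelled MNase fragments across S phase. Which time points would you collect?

Change the label before choosing time points. Your empty-vector control is cac1Δ, in which 50 μM EdU can activate the checkpoint and severely impede S phase. A rescued strain may tolerate that dose, so your rescue score could mix nucleosome assembly with EdU tolerance. Later harvests would still contain stressed cells.

Use a heavy-to-light isotope shift for all five strains, since it leaves DNA chemistry unchanged.

1. Grow them at 30°C with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until the DNA is uniformly heavy.
2. Arrest with alpha factor for 90 minutes in heavy medium. Filter, wash and hold for 60 minutes in light rich medium with alpha factor.
3. Wash and release into light medium at 23°C without EdU.
4. Fix samples about every five minutes from 33 to 60 minutes, and at 80, adjusting to your strains' timing.
5. Digest with MNase, purify the DNA and load it into CsCl (1.4 g per gram of Tris-EDTA).
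6. Spin in a vertical rotor at 65,000 rpm for 50 hours, 50,000 for 18 hours and 28,000 for 3.5 hours.
7. Collect about 20 fractions. Dialyse and sequence the replicated heavy-light and unreplicated heavy-heavy DNA.

Confirm that early heavy-light reads peak at origins and spread similarly across strains. To estimate DNA age, divide the one-sided distance from isolated origins containing half the reads by 1.6 kb/min. Score rescue at matched ages by comparing promoter-aligned peaks between fractions, backed by dinucleosome lengths. Without rescue, expect nascent spacing to widen temporarily by about 5 bp.

You will miss DNA younger than about five minutes, so a truncation with a very brief defect could look fully functional. The EdU sensitivity is described only qualitatively, for the deletion. Before using EdU on any truncation, compare its S-phase progression and checkpoint activation with and without label.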